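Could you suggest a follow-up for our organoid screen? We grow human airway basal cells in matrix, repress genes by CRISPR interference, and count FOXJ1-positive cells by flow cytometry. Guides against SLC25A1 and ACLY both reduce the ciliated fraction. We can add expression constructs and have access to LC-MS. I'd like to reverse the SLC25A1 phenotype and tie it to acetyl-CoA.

Make citrate restoration your main experiment. Feeding acetate to organoids overexpressing ACSS2 looks more direct, but airway cells with impaired citrate export are likely to ciliate even less. Because ACSS2 raises total acetyl-CoA, your LC-MS could look reassuring while differentiation deteriorates. The two routes may feed distinct pools, which extraction would mix.

Check SLC13A5, the plasma membrane citrate transporter, and express it if it is scarce, as is usual in basal cells. Split the transduced SLC25A1-repressed organoids between medium with and without added citrate. Use LC-MS to verify uptake, and let the FOXJ1-positive fraction decide whether you have a rescue. Expect incomplete recovery. Your ACLY-repressed line is a poor candidate for this treatment because it cleaves citrate poorly.

Also compare wild-type SLC25A1 with transport-dead R282H at matched protein levels. Recovery with only the wild type implicates transport.

The size of these effects in organoids is uncertain. Test ACSS2 and acetate singly and together, with both targeting and control guides, to see whether the bypass substitutes or is itself harmful.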